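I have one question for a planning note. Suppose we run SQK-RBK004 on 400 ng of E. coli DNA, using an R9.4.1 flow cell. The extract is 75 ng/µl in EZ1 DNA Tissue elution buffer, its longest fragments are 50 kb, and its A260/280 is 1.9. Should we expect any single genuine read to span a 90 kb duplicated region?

Your supposed reaction takes in a good deal of the sample's liquid, and passengers in such liquid can reduce an enzyme's output. EZ1 eluate is said to inhibit rapid library preparation above 2 µl, with azide suspected, and you would be adding 5.3 µl. When the goal is enough coverage for assembly, we stop at 2 µl, because about 125 ng can still close a chromosome.

For inhibition to change your answer, however, there would have to be spanning molecules whose reads could be lost. Your longest is 50 kb, so a rich library and a poor one would both contain none.

Make the ordinary prediction from fragment length, and write that no genuine read will span the region. You need no buffer comparison or cleanup to establish that.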